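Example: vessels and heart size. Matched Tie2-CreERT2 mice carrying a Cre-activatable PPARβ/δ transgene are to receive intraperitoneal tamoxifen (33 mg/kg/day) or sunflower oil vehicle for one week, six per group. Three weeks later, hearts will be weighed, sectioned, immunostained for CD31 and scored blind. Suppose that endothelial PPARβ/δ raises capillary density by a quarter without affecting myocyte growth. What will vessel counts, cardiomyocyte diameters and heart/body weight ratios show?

I'll start with the tamoxifen, which only one group receives. It can depress weight gain, and activated Cre can stress cells, so either could masquerade as a transgene effect. But this dose is moderate, three weeks allows substantial washout and recovery, and the familiar Cre cardiomyopathy involves Cre in myocytes. Here it sits in largely quiescent endothelium. I wouldn't expect an artefact approaching a quarter of capillary density, though tamoxifen-treated Cre-only mice would confirm that.

Next I follow the new capillaries onto the balance. Could they add weight without myocyte growth? Endothelium and retained capillary blood make up roughly 5 to 10% of the tissue, so a quarter more adds about 1 to 3%, which is within ordinary scatter for six mice. In sections, those vessels retain CD31 and get counted, and unchanged myocytes neither spread them apart nor crowd them together.

I therefore expect about 25% more CD31-positive vessels per area in the tamoxifen group, unchanged cardiomyocyte diameters, and no detectable difference in heart/body weight ratio.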